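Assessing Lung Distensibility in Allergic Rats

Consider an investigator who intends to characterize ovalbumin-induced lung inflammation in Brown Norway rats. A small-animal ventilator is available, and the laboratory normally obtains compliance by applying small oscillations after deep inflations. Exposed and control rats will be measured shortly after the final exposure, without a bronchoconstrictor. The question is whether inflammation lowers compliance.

Oscillometry alone might miss a deficit. In female BALB/c mice soon after repeated house dust mite exposure, oscillometric compliance is nearly normal and partial loops from air-filled lungs show little loss, whereas full-range loops from degassed lungs fall by about a third. That advantage is not established for ovalbumin-exposed rats, so check it in a few exposed and control animals. Take the usual measurement first. Then, under deep anesthesia, degas terminally by oxygen absorption and record a full-range loop. Compare the percentage deficits, choose the primary outcome accordingly, and confine conclusions to that maneuver.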